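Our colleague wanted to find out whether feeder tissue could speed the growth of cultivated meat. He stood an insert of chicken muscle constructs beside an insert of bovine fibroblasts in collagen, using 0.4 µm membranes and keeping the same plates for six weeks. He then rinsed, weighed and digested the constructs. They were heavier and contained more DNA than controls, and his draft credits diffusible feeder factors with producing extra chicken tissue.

The natural first move is to add a cell-free gel control and repeat the weighing. That would show whether the fibroblasts matter, but it would leave open whether they signaled from afar or moved in. Fibroblasts can appear in a neighboring insert after some three weeks, bringing their own DNA and laying down matrix. Support for this is limited to microscopy, and not every lab finds it, so he should check his cultures directly.

The most useful step is bovine-specific PCR on the remaining digests, with feeder tissue as the positive control and unexposed chicken constructs as the negative. Rinsing may have removed a surface layer, so a negative result is only partly reassuring.

In the next run, he should inspect floors and insert walls weekly, image constructs before touching them, and test them with their surfaces intact. He should state the proportion of wells affected and compare weight gains including and excluding them. If cells cross, he can try hanging inserts or fresh plates at each feeding, then test again. For now, the draft can claim heavier constructs in co-culture, with contact and a bovine contribution still possible.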